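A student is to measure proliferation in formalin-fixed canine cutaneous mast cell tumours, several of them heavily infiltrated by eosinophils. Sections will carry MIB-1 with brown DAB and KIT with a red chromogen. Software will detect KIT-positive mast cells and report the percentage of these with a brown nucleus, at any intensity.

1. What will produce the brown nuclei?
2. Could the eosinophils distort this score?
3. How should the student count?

1. DAB is deposited where MIB-1 binds Ki-67 in cycling cells. Besides tumour cells, some reactive stromal cells label, and granulocytes can stain weakly.

2. They could if the software accepted every brown nucleus in the tissue, which risks inflating scores in inflamed tumours. Here a cell must first be identified as a mast cell by KIT, so eosinophils enter neither the numerator nor the denominator.

3. The student should count all positive mast cell nuclei, pale or dark, divide by all mast cells and multiply by 100, reporting the infiltrated tumours like the rest.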